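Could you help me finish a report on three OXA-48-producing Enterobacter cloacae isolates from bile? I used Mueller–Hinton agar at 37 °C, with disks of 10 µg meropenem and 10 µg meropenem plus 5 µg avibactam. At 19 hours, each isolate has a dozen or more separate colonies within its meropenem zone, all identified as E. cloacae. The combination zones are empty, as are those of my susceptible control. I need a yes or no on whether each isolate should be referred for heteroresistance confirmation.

The answer is yes for all three, and you can report it today. An overnight reading causes trouble when the zone is clear, because slow survivors may need up to a second day to show. Such a plate remains undetermined until it is read at 40 hours. Your isolates all have colonies at 19 hours, so further incubation could not change their classification.

1. Document the plates as they are. Photograph them, count the inner colonies and measure the zones. Your reading falls within the standard time, so assign susceptibility categories under your usual guideline, including its rules for colonies within a zone.

2. Record the checks you have made. The species identification argues against contamination, and the empty control zone supports the activity of the disks.

3. Describe the combination result. Growth around meropenem that disappears when avibactam is present suggests dependence on an avibactam-sensitive enzyme, which fits OXA-48. Base this on the colonies, since the diameters may differ by only a millimetre or two.

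4. Report each isolate as "screen-positive, with colonies inside the meropenem zone at 19 hours". Put carbapenemase status on a separate line, since producing the enzyme and forming inner colonies do not always go together.

5. Pick several inner colonies from each plate and measure their meropenem MICs alongside the parent culture. Do this promptly and with little subculturing, because resistance can fade on drug-free medium.

6. Send the parent isolates for population analysis profiling. Local destruction of meropenem by the enzyme can contribute to growth near a disk, so a firm conclusion should wait for those profiles and the MICs.

There is no need to hold the referral for a second reading.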